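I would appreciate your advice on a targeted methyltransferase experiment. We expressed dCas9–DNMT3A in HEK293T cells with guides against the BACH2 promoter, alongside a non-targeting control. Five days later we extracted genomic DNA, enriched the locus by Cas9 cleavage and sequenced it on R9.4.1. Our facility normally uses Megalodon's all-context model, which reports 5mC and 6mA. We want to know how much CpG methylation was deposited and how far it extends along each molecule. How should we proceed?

Go ahead with the facility's Megalodon pipeline. Its CpG calls deteriorate when reads also carry enzymatically added 6mA, as happens after Hia5 labelling, because modified adenines alter the neighbouring current. Such samples call for Nanopolish or nanoHiMe. Your enzyme, DNMT3A, methylates cytosine, and nothing in your preparation adds 6mA, so that reason to switch does not apply.

1. Process the targeted and control samples with the same model, reference and confidence thresholds.
2. Extract the cytosine calls in CpG context. The adenine output is not needed, and its presence does not mean that your DNA is adenine-methylated.
3. At each adequately covered CpG, calculate the proportion of confident calls that are methylated.
4. Subtract the control proportion and plot the difference against distance from the guide sites. This shows the amount and reach of deposition.
5. Display reads spanning the promoter individually, to see whether the gain is shared across molecules or concentrated in a subset.

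Report coverage alongside the estimates, and use independent transfections to judge reproducibility.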